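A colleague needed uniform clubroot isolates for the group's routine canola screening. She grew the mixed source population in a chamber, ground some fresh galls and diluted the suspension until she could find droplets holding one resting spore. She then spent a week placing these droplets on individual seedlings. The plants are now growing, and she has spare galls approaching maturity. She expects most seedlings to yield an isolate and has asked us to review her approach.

Her approach is conventional, but she should expect roughly nine in ten seedlings to stay healthy, because a lone spore seldom establishes infection. The spare galls offer a better starting unit, the infected host cell. It delivers thousands of spores and usually takes. Although that sounds like a recipe for another mixture, the resulting isolate is usually nearly pure, probably because one genotype dominates each cell.

She should digest chopped, mature tissue in protoplast buffer containing 1% cellulase and 0.5% pectolyase for 90 minutes, shaking gently in the dark at room temperature. Next she should pick sharply outlined cells without leaks or internal boundaries and rinse away all free spores. Each cell is gently vortexed with beads in 100 µL of water for about 12 minutes and applied to three six-day-old susceptible seedlings in one pot.

After five weeks, she should sequence parent and isolates, including any from single spores, keeping those with about 1% or fewer mixed SNP calls. That check matters because exceptions occur and the evidence comes from one laboratory.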